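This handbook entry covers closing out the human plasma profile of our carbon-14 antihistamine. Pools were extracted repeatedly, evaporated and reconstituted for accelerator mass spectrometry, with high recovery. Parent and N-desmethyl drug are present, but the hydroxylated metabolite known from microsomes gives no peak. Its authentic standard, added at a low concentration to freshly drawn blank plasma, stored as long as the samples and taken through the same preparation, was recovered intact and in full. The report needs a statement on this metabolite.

1. Check what is known about the metabolite's survival. A missing peak can mislead when a fragile hydroxylated compound becomes the N-desmethyl product during handling, since label recovery remains high. Here the standard survived both storage and the whole preparation in plasma, so that cause is excluded and the profile can be read as usual.

2. Locate the fractions matching the standard's retention time and confirm that they are at background. This ties the negative finding to the right part of the chromatogram.

3. State the detection limit and the interval covered by the pools, because the conclusion applies within those bounds.

4. Report the hydroxylated metabolite as below the detection limit in pooled plasma. There is no need to thaw more samples for a gentler preparation, because its stability is already demonstrated.

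5. Integrate the N-desmethyl peak normally and complete the table. The hydroxylated metabolite does not feed that peak during processing, so the value needs no qualification on that account.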